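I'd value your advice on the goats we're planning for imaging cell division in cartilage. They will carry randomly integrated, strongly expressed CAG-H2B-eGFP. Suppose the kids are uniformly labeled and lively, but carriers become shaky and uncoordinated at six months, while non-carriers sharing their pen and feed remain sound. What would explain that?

Only carriers being affected points toward the transgene. In pigs, a CAG-H2B-eGFP construct can cause similar disease after a healthy start, perhaps through excess fusion protein, perhaps through accessory vector elements. That remains only a lead in goats. Pause breeding, confirm the difference by scoring gait blind to genotype, and examine brain, spinal cord and muscle. If it holds, switch to IRES-H2B-eGFP alone in one ACTB allele's 3′ untranslated region, which avoids the disease in pigs and leaves enough signal. Follow the new goats into adulthood before expanding.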